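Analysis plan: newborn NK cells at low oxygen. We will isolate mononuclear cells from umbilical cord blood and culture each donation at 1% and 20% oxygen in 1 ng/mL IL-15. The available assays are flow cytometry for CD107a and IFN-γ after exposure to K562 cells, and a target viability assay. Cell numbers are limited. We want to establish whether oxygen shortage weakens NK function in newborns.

**Primary time point.** Flow endpoints will be measured on day 3. In adult PBMCs under these conditions, both responses are suppressed then, whereas by day 7 degranulation evens out and IFN-γ is higher in hypoxia. The likely reason for the reversal is that oxygenated cells divide and lose cytokine output while hypoxic cells barely divide. A single late harvest could therefore make newborn cells look resistant.

**Preparation.** We will culture unfractionated mononuclear cells, since enriched NK cells show little oxygen effect on these markers with K562 targets. All cells will receive a division-tracking dye before seeding.

**Pilot.** The timing rests on limited evidence from donor blood in pressurized hypoxic culture, and it may not transfer to cord blood or our equipment. We will run days 3 and 7 on a few donations, then fix the schedule before the main collection.

**Challenge and calculation.** Cells will spend five hours with or without targets at their assigned oxygen level. Using percentages of positive NK cells, we will calculate for each donation and marker:

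Ratio = (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%).

A ratio below 1 indicates suppression. Both arms will be plotted beside it, and days will not be pooled. A ratio that rises because its denominator falls will not be described as recovery.

**Division analysis.** Wherever IFN-γ is higher in hypoxia, we will repeat the comparison within matching dye peaks. A smaller gap will point to proliferation. We will not assume that division explains the degranulation result, because divided cells still degranulate substantially.

**Cytotoxicity.** Day 7 cultures will supply proliferation and target-death measurements, as killing is expected to remain impaired even when CD107a looks normal. If cells run short, granzyme B staining will provide supporting evidence, but any claim of preserved killing will require measured target death.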